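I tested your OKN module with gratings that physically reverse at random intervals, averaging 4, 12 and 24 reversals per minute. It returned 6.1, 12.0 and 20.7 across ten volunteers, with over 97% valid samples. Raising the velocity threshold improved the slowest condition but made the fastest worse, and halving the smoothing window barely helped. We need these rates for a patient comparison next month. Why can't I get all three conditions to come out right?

You almost certainly have two opposing errors, with false reversals inflating the slow condition and missed ones deflating the fast. Your results fit a line of about 0.73 times the true rate plus 3.2 per minute, as expected if the module catches 73% of reversals and adds a steady 3.2 false ones, so the perfect 12.0 is probably just cancellation. The velocity threshold trades one error for the other, so no single value will work.

First, check this by matching detections to the logged reversals, allowing roughly 0.1 to 1 second of lag. Use the reversals actually delivered, since random schedules can depart from their nominal rates. Then see where the errors fall.

1. Misses can occur at any interval length, in which case shorter filters are unlikely to help. Misses clustered around short intervals point to a minimum duration or merging rule, given that smoothing made little difference. If your intervals are exponential, about 18% are under half a second at 24 per minute, against 3% at 4, and each lost segment removes two reversals. If you see that clustering, try a minimum of 0.2 to 0.3 seconds.
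2. False detections in close pairs during steady motion suggest leftover fast phases, blink edges or velocity hovering near zero. Remove saccades and pad blinks by about 100 ms before smoothing. Then use hysteresis, holding the current direction until velocity is clearly opposite, starting at 20 to 30% of that person's typical slow-phase speed.
3. Misses with no turn in the raw trace mean the eyes never followed, which no setting can recover. Remove any fixation point, and if these are brief segments, define a shortest measurable interval, perhaps one second, for both stimulus and analysis.

Tune on five volunteers and test on the other five, scoring misses and false detections separately. If that isn't working within two weeks, use manual scoring blind to group, with a second rater on a subset.

As things stand, a true group difference would shrink by about a quarter if both groups share these errors. I wouldn't correct patients' rates using the volunteers' line, because their pursuit and blinking may produce different errors. Give every participant short physical reversal blocks at slow and fast rates, fit a line for each group, and estimate the true rate as (measured rate minus intercept) divided by slope. Check the correction on held-out participants, bootstrap participants through both calibration and comparison, and report raw and corrected rates, since errors may differ during rivalry.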